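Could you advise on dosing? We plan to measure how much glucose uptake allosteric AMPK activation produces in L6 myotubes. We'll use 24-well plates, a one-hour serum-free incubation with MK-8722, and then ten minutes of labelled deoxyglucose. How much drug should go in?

Be careful whenever you set an intervention's strength to isolate one mechanism. Too much disables what the system runs on, and you end up measuring the damage. Neuroscientists meet this when silencing inhibitory neurons with light: overdoing it can leave the cortex persistently abnormal, possibly obscuring those neurons' normal role.

Your weak point is the mitochondria. When they struggle, AMP can rise and activate AMPK indirectly, inflating the uptake you call allosteric.

MK-8722 impairs muscle cell respiration at 10 µM, though not detectably at 1 µM. Titrate from 0.1 to 10 µM in your assay medium, and take the lowest dose giving strong phospho-ACC and phospho-raptor, probably 1 µM or less. Blot AMPK phospho-Thr172 too, and read any rise as a warning of energy stress.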